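It would be hasty to call the protein alpha-1-antitrypsin inactive because medium from blood cells treated with it fails to dampen an inflammatory signal. Some commercial preparations give that effect and others don't, at equal concentrations, probably because purification determines whether a reactive sulfur group is left free.

Likewise, yeast that tolerates pure lactoferrin, a milk protein, may be readily inhibited by a dairy powder sold under the same name. The powder probably owes its strength to protein fragments, which figures for iron binding don't reveal.

In both cases, a negative result describes one product. We ask imaging users to bear this in mind with requests like the following.

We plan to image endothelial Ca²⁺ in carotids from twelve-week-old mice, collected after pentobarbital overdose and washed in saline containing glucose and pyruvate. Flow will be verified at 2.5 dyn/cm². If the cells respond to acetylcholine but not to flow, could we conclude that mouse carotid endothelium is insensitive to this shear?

Here too, a generic name stands in for a particular preparation, although this one would be suppressing a response instead of failing to supply one. A property of the bottle could be reported as a property of mice.

In rat carotids, the pentobarbital product Pentoject nearly eliminates flow-evoked Ca²⁺ signals, while Euthatal preserves them. Washing doesn't restore them, and the acetylcholine test still passes. The reason for the brand difference is unproven, and in mice the effect is only a suspicion.

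We therefore recommend CO₂ by default, with death confirmed by an approved method that spares the neck. If you need pentobarbital, record its brand and batch, and compare it with CO₂ in a few mice, using flow alone. Responses that appear only after CO₂ would implicate the product. Insensitivity becomes a reasonable reading only if the CO₂ arteries stay silent too.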